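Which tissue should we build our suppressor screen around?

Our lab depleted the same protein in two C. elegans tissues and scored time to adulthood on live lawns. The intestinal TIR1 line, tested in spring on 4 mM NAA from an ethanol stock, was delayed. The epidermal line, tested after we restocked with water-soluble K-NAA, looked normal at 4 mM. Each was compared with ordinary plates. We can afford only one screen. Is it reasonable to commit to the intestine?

Hold off, because you changed the chemical form and solvent along with the tissue. NAA and K-NAA provide the same active ion, but at 4 mM the acid in ethanol tends to support a poorer lawn. Your intestinal delay might reflect food shortage or ethanol itself. IAA in ethanol shares that drawback.

The epidermal negative is also unsafe. K-NAA and IAA can yield different phenotypes for one target, and neither is the better choice every time.

Run both lines and untagged animals together on K-NAA and on IAA. Use ordinary plates as the K-NAA reference. For the IAA reference, add ethanol at the stock's percentage multiplied by the ratio of final to stock auxin concentration. Start with 1 mM, confirm protein loss in each tissue, and escalate only if needed.

Look over uniformly seeded lawns beforehand, since the bacterial effect is not well quantified, and provide equal concentrated food if they are uneven. Build the screen around a tissue whose delay requires the tag and persists when feeding and solvent are matched.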